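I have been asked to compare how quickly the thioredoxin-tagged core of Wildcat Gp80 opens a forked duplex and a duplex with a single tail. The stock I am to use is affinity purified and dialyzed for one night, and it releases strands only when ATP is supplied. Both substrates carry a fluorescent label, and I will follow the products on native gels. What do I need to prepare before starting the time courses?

My first thought is whether this stock needs more dialysis. This very construct can come through affinity purification and an overnight dialysis able to unwind DNA with no ATP added, and then require ATP once it has been dialyzed further. Nucleotide retained from the cells is the likely explanation. With a stock like that, I would dialyze again and retest before interpreting anything.

But that trouble consists of unwinding in the absence of added ATP, and my stock works only when ATP is supplied. Its no-ATP control already shows the dependence that more dialysis would be meant to reveal. The standard purification is enough, so I can set up the comparison in the ordinary way.

1. I will measure the protein concentration and use the same stock, at the same dilution, for both substrates.

2. I will anneal the two substrates with the same duplex region, so that only the tails differ, and check that each runs as one band.

3. I will mix protein and DNA in magnesium-containing reaction buffer, bring the tubes to the assay temperature and start the reactions with 4 mM ATP.

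4. For each substrate, I will include a tube without protein, the routine tube without ATP and a heat-denatured sample to mark the free strand.

5. At fixed times, I will withdraw samples into EDTA and SDS, with excess unlabeled copies of the labeled strand to keep it from reannealing.

6. I will run the native gels and divide the released-strand signal by the sum of the released-strand and duplex signals, correcting for the protein-free background.

7. I will repeat the time courses and compare the slopes over their early, linear portions.

I will anneal the substrates today and use the stock as it is.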